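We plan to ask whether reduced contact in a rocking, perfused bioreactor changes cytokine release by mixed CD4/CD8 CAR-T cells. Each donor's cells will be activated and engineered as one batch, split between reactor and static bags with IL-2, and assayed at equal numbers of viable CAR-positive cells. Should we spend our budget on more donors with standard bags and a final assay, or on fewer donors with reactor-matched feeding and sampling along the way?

Different yields of engineered cells would be most people's concern, but you have dealt with that by equalising the viable CAR-positive input.

The difficulty lies in letting a whole culture environment stand for a single variable. Conditions that separate cells may also change their physiological state, and repeating the comparison only makes the combined effect more precise. Your reactor changes feeding, density and gas exchange along with motion. Any of these could shift activation, and therefore cytokine release, leaving you with a difference wrongly assigned to contact.

There is a specific reason to look. Activated primary CD4+ cells gently agitated in plates can carry less CD25 and ICAM-1 than static cells, even with added IL-2, possibly because clusters sustain activation. You can't assume that direction in a perfused reactor. Labs find CD25 either lower or higher there, and the effects on surface ICAM-1 and clustering aren't established.

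Take the second design. Match feeding, density and gas exchange as closely as you can in each donor's static control. Sample both vessels at the split, at about 48 hours and at every cytokine assay. Record CD25 and ICAM-1 intensity and percent positive, separately for CD4 and CD8 cells, and assess viability and clustering at the same times. If the markers diverge, attribute the cytokine result to culture conditions and activation state together. Before claiming a role for contact itself, restrict it independently, for example by blocking LFA-1 in static cultures.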